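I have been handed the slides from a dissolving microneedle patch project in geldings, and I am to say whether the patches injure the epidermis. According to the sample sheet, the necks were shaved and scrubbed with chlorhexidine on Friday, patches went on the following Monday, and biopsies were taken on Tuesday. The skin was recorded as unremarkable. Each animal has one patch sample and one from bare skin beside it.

Friday's preparation worries me. A weekend off does not ensure healing, and shaved, scrubbed horse skin can look unremarkable while still microscopically ulcerated and inflamed. I should expect that in the neighbouring samples too. I will score coded slides, pair them by animal, and count only excess ulceration against the patch. I will also request untouched skin, since there is little evidence on how common this damage is. If the bare controls are ulcerated and the pairs match, I must write that patch injury could be hidden and safety remains unresolved.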